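A neural network modeller would naturally assume that shuffling learned connections removes only the learned wiring. But it can also leave strongly driven neurons short of inhibition, probably destabilising activity. Performance collapses, and wiring gets too much credit.

An immunologist depletes Sec22b to block delivery from the endoplasmic reticulum. Endosomes carrying the enzyme IRAP can almost disappear too, possibly through misrouting. Since these also support antigen presentation, the intended route may be overrated. Both interventions reach further than their designers meant.

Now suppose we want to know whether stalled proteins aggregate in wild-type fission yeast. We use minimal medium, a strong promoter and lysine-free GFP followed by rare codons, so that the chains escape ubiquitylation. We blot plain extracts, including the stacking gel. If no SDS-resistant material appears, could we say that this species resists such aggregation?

Notice that we have made a sweeping change without measuring what it should spare, and functions that share parts often fail together. Lysine replacement is our shuffle, and the carrier's abundance is our overlooked endosome. The consequence differs, however: we could miss aggregation and invent a species difference.

In budding yeast, removing lysines permits aggregation-promoting CAT tails without guaranteeing visible aggregates. Lysine-free GFP accumulates poorly, possibly from misfolding, and gives none in plain extracts when stalled at rare arginine codons. For fission yeast that is only a suspicion, so compare the carrier with and without lysines, each ending in a stop codon. A much weaker lysine-free band warns against it. Then pilot the combination that works in budding yeast, lysine-free Protein A ZZ on a ribozyme-cleaved message, with the same pair of controls.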